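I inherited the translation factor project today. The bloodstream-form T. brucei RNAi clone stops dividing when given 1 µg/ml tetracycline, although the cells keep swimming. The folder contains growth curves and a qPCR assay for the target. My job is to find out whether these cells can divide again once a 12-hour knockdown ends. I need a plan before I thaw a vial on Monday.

The natural first move is to induce as before and wash. But that dose may be hundreds of times more than necessary, and the residue could sustain knockdown. I might call the arrest permanent without ever having switched RNAi off.

So the dose comes first. I'll use doxycycline, which can permit recovery at around 300 pg/ml despite binding the repressor tightly. Tetracycline needs roughly 2 ng/ml and may be less repeatable. Those figures rest on one VSG line, so my clone needs its own titration.

With tetracycline-free serum, I'll set up 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline beside our usual induction. I want the lowest dose that matches full arrest in every repeat.

Then I'll pulse 3×10^5 cells/ml for 12 hours, wash in 20 ml, and resuspend with selection drugs but no inducer. Counts and qPCR must run for at least three days, since recovery may lag.

If growth returns, reinduction with 1 µg/ml tetracycline will check for escape. Dilution plates set up at washout, beside washed uninduced cells, will tell me what fraction recovered.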